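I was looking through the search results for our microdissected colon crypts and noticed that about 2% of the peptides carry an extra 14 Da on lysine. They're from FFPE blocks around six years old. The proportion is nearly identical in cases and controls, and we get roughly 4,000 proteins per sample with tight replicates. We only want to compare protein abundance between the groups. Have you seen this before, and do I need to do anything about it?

This is a well-known feature of FFPE tissue, and it isn't a problem for your comparison. An extra 14.016 Da on lysine corresponds to methylation, a common by-product of formaldehyde fixation, and a few percent of peptides is unremarkable in archival blocks. With matching proportions in cases and controls, about 4,000 proteins and tight replicates, there is no reason to change the prep or rerun anything.

The effect on protein abundance should be small, because most proteins are quantified from several unmodified peptides and a similar loss in both groups largely cancels out. Trypsin cuts poorly at methylated lysine, so expect some of these peptides to carry a missed cleavage. Longer heating won't remove the modification, which is stable, unlike many other formaldehyde adducts.

If lysine methylation is already a variable modification in your search, leave it in and use the same settings for every sample. If you spotted it in an open search, adding it is optional and will probably gain a few peptides but very few proteins. You may also see +12, +28 or +30 Da from fixation, but including them all enlarges the search space, usually for little return. Don't interpret the methylated sites as biology, since the mass shift cannot distinguish fixation from enzymatic methylation.

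Go ahead with your usual normalisation and differential analysis. If an important hit rests on just one or two peptides, check that it holds without any methylated ones. It is also worth keeping the percentage per sample in your QC records, as an outlier in a later batch can flag a block that was fixed differently.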